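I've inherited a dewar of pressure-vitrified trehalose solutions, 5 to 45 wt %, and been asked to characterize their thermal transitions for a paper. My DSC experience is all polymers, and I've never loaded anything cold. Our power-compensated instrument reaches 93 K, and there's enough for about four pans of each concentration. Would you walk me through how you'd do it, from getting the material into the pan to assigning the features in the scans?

Load under liquid nitrogen, since warming irreversibly changes these glasses. Practise on ice first, with good ventilation and eye protection.

1. Purge with helium and calibrate with cyclopentane and water.
2. Using precooled tools, put 10 to 15 mg into tared aluminium pans. Leave lids unsealed, because trapped nitrogen bursts pans.
3. Transfer within seconds into the 93 K furnace.
4. Scan two pans to 300 K at 20 K/min, rescan as controls, and weigh promptly.
5. Stop the third just after the first exotherm, anneal near 128 K for 30 minutes, recool and rescan. Keep the fourth for diffraction.

In dilute samples, expect an irreversible expansion exotherm around 120 to 150 K, then crystallization, freeze-concentrate softening near 230 to 245 K, and melting. Concentrated samples may lack the first exotherm. Distinct glass transitions in the first scan and rescan support a polyamorphic expansion, while one large, shared transition suggests relaxation. This is uncertain for trehalose, so check with diffraction during warming. Confirming crystallization also needs diffraction.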